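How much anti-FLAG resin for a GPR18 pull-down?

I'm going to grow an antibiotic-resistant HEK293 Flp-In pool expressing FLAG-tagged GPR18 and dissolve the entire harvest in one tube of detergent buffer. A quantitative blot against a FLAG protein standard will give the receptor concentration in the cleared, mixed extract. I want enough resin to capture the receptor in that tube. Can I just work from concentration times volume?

Yes. Multiply the receptor concentration by the extract volume, then divide by the resin's binding capacity per unit volume. Keep the units consistent: pmol/mL times mL gives pmol of receptor, and dividing by pmol bound per microlitre of resin gives the microlitres you need. Allow your usual excess of resin.

There is a setting in which a bulk figure misleads with these cells. In HEK293 Flp-In pools, GPR18 abundance differs greatly between cells, and some resistant cells have no detectable receptor. Someone predicting how many cells will respond to a drug would therefore need to stain the pool beside untransfected cells and look at the individual values.

You, however, are dissolving everything in one tube and measuring the very extract that will meet the resin. The required capacity is the same whether the receptor came from a few rich cells or evenly from all of them, and whatever made them differ. Calculate the resin volume from your blot and run the pull-down.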